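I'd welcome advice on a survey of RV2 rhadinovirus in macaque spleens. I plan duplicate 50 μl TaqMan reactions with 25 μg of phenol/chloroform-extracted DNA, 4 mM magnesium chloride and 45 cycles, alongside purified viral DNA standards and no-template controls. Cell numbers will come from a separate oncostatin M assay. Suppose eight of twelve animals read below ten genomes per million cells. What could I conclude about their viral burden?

At roughly 6 pg per diploid cell, 25 μg of DNA represents about four million cells, so ten genomes per million is about 40 copies per well. That would be easy to detect in a clean reaction, but could it be measured against this much host DNA? TaqMan reactions usually take up to about 1 μg in 50 μl, and you are loading 25 times that. At 500 ng/μl, DNA is likely to inhibit amplification by tying up polymerase and magnesium and encouraging mispriming, and any extraction carryover rises with it. Running 45 cycles will not correct the resulting delay.

Your purified standards escape this burden, so late or failed sample signals would read as low copy numbers. A delay of just over three cycles gives a tenfold underestimate. Duplicates could agree well, and the no-template controls would reveal nothing. Oncostatin M cannot reliably correct it either, because a diluted reaction would avoid the inhibition, while an undiluted one would contain millions of targets and need not be affected equally.

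Use about 0.5–1 μg per well, make the standards in the same amount of virus-negative macaque DNA, and check recovery of a low-copy spike in each extract. Ten genomes per million is then only one or two copies per well, so combine results from a dozen or more wells.

As planned, you could not conclude that those eight animals have low burdens. Their true loads could be far higher.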